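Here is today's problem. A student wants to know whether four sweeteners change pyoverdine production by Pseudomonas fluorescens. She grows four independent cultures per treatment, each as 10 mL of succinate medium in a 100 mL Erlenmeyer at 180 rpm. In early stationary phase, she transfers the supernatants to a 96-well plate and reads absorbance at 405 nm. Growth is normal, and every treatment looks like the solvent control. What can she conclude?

Some of you will hesitate over a flat result from a plate reader, so let's recall when that worry is justified. Bacteria growing in wells can run short of oxygen, even with shaking. If the controls then make little pyoverdine, an inhibitor may go unnoticed, and we would retest in shaken flasks filled to a tenth of their volume.

But where did her bacteria grow? They grew in ten milliliters in a hundred-milliliter flask, with brisk shaking. She already has those conditions. The plate only held the supernatant after the pigment had been made.

So she analyzes her data as usual. She subtracts the matching sweetener-only blank from each reading and divides by culture density. Next she divides the treated mean by the control mean and puts a confidence interval on that ratio, counting each independent culture once. If the interval excludes any change she had defined as meaningful, she reports no substantial effect for this strain, medium, dose and vessel. If it is too wide to tell, she needs more replicates.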